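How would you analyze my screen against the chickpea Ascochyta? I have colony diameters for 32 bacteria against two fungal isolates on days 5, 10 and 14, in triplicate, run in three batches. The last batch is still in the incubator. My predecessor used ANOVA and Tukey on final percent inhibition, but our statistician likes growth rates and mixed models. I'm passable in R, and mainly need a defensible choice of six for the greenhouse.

I'd go with your statistician's mixed model, keeping it simple. Final percent inhibition discards two dates and treats noisy control means as exact, while Tukey spends power on 496 comparisons you mostly don't need. Fix the selection rule now, and keep the last batch for a regrowth test, since diameters can't show whether the fungus was killed or only held back.

On day 14, photograph those plates, then move an equal-sized fungal plug from each, including weak inhibitors and controls, to fresh agar. Sample a consistent position, avoiding the bacteria. After about two weeks, express regrowth as a percentage of the controls for each fungal isolate. Zero suggests killing, but flag plugs that yield bacteria, as continued suppression can mimic death.

Plot every plate's diameter against time before modeling. If growth is roughly linear, calculate one slope per plate, which takes care of the repeated measurements. If colonies stall, or most inhibition has happened by day 5, use area under the curve instead, since slopes would miss that early effect.

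With one row per plate and the controls included as a treatment, fit this in lme4: lmer(rate ~ treatment * isolate + batch + (1 | batch:treatment), data = d). Make batch a fixed factor, as three levels are too few to estimate a variance well. Then emmeans(fit, trt.vs.ctrl ~ treatment | isolate), with the control as the first level, gives Dunnett-style comparisons, and confint() supplies the intervals. Check the residuals for unequal spread.

That assumes every bacterium appears in every batch. If each batch held different bacteria, drop the random term and use lm(). Comparisons across batches then rest on the shared controls, and your triplicates only measure variation within a run, so retest the top ten together with a non-antagonistic control, or all 32 if possible, since weak inhibitors may kill. It costs two weeks, plus regrowth time, and makes the choice much easier to defend.

To pick the six, rank each bacterium by its proportional growth reduction against whichever fungal isolate it inhibits less, requiring an interval that excludes zero for both. Then move up any that consistently abolish or sharply reduce regrowth of either isolate. Killers may not protect plants better, so keep strong reversible inhibitors too. They needn't differ significantly from number seven. Break near ties on consistency, ease of culture and taxonomic variety, since plate rankings often shift on plants, and exclude likely human pathogens.

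Finally, run your predecessor's day 14 ranking as a cross-check, which will probably agree on most of the top inhibitors.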